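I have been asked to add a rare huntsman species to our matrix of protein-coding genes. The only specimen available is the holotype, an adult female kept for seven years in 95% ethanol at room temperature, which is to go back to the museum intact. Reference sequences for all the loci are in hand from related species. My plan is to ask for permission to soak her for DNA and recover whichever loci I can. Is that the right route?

Huntsman spiders can still hold sequenceable RNA after years on a shelf in 95% ethanol, and a good extract gives thousands of usable genes. It is therefore a mistake to dismiss RNA when coding sequences are wanted and there are animals to spare. With a jar of duplicates, I would extract a few in TRIzol beside a fresh control, screen the extracts and sequence amplified cDNA.

That procedure begins by grinding the whole spider, however. I have one animal, she is the holotype, and she has to be returned intact. Even perfectly preserved RNA would not change that, so there is no useful pilot to run here.

My original plan stands. I will agree on a nondestructive DNA protocol with the curator, photograph her first, and include an extraction blank. I will then sequence the DNA, identify our loci using the related species, and enter anything unrecovered as missing data. If the curator considers soaking too risky, the species will wait for new material. I am sending the request for nondestructive DNA sampling.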